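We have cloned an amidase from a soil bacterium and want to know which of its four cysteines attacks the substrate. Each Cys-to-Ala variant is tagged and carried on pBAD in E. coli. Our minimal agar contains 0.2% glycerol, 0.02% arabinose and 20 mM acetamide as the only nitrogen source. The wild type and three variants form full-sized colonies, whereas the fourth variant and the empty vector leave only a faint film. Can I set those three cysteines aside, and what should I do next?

Yes, you can concentrate on the fourth cysteine. I would distrust growth on arabinose if the selection were for something like biotin, of which a cell needs only a few hundred molecules. Overexpression can let a nearly dead enzyme cover so small a need, and the uninduced plate then becomes the deciding one. On your agar, acetamide is the only nitrogen source, so the amidase must release the nitrogen for every protein and nucleic acid in the cell. Full-sized colonies therefore imply substantial activity, and your induced plates can be read at face value.

First, sequence all four plasmids to confirm that each carries its intended substitution and no other change in the gene.

Second, repeat the test with fresh transformants at the same 0.02% arabinose, including the wild type and empty vector. Rinse the cells in nitrogen-free salts and use freshly filtered acetamide, since contaminating ammonium feeds background growth. Count any film that matches the vector as negative.

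Third, streak the same suspensions on agar containing ammonium chloride in place of acetamide, still with arabinose and antibiotic. Normal growth of the fourth variant there shows that producing it does not simply poison the host.

Fourth, use the tag to compare soluble protein in cultures induced in ammonium medium. Replacing a buried cysteine can destabilize an enzyme, which would give the same plate result as removing its nucleophile.

Finally, purify the fourth variant and the wild type, compare their melting curves, and measure initial rates of ammonia release over a range of enzyme concentrations with a no-enzyme blank. If the variant is folded but essentially inactive, and its cysteine aligns with the nucleophile of related amidases, you can make the assignment. You have no need to repeat the screen at lower expression.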